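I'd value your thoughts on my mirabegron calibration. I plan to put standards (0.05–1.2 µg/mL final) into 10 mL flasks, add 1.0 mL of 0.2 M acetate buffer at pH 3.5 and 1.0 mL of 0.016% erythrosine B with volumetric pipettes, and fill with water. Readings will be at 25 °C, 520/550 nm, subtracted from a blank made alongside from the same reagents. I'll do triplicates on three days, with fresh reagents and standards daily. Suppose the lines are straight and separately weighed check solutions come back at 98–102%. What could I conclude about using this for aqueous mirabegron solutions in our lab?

You could conclude that the method is linear from 0.05 to 1.2 µg/mL and measures aqueous mirabegron in your lab to within about 2% at the levels you checked.

The thing I'd wonder about is pH and reagent delivery, since erythrosine's ionization changes in this region and the signal is a difference from a bright blank. But to bias a result, the samples would need different conditions from the standards. Within a run they share one buffer, so a batch that is slightly off affects the blank, standards and samples together, and that day's calibration absorbs it. Micromolar drug won't move the pH of 20 mM acetate, either. That leaves flask-to-flask delivery, which with volumetric pipettes is roughly half a percent and would appear as scatter, mostly at the low end.

And your design already exposes the method to those variations. Three days of fresh reagents, with independently weighed checks returning 98–102%, would show that they are too small to matter. I'd go ahead and use it as written, with each day's blank and standards.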